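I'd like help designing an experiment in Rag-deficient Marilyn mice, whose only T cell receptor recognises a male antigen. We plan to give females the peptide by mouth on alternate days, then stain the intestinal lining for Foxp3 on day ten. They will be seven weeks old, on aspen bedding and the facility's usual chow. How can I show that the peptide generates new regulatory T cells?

You will be supplying an input at a site that might have its own version. Wherever that happens, the baseline already includes part of the effect, and your contribution becomes hard to discern. Cell biologists meet this when they join organelles with artificial tethers. Different designs can perform alike until the natural tether is depleted, probably because existing contacts were doing the job.

Your females lack the male antigen, but something in their food or flora might fit the same receptor. Resident Tregs could then obscure conversion, or multiply and be mistaken for it.

I can't say that your strain does this. However, Rag-deficient DO11.10 mice that have never met their antigen, ovalbumin, can show higher Foxp3+ frequencies among gut CD4+ cells than wild type, probably through such cross-reaction. Their thymus has no Tregs and their spleen very few, yet the gut cells appear thymic by Helios, Neuropilin-1 and demethylation. Purified diet removes only part of the population.

Experience elsewhere is mixed, so begin with percentages and counts from untreated gut, spleen and thymus, on chow and on purified casein diet. If you find Tregs, transfer sorted naive Foxp3-negative cells into congenically marked females, and compare donor-cell conversion with and without peptide on the same diet.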